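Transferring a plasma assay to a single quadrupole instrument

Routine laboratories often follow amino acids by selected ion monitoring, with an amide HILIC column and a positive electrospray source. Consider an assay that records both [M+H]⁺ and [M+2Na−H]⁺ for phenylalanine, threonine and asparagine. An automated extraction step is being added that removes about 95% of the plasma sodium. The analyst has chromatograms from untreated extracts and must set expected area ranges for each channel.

Do not lower every adduct range. Suppression occurs in the source, whatever the mass analyser, and probably limits polar amino acids eluting after sodium more than sodium supply does. Their [M+2Na−H]⁺ areas can therefore rise after desalting. Add a channel at m/z 226.95 to locate sodium. Allow for increases in threonine and asparagine if they follow it, and expect a decrease only for early, less polar phenylalanine. As the evidence is limited, set the final ranges from absolute areas in matched treated and untreated extracts, considering each ion separately.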